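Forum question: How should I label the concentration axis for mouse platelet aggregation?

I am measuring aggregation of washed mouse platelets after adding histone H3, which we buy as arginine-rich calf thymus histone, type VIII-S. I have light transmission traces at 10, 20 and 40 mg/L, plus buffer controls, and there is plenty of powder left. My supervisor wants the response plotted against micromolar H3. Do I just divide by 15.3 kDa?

Best answer: That division assumes the powder is pure H3, and H3 is probably only a small part of it. "Arginine-rich" describes amino acid content. H4 fits that description too, and the core histones purify together. Despite its traditional association with H3, you should expect type VIII-S to be mostly H4 and H2 variants, so your platelets could be responding to those.

Here is what I would do.

1. Leave the axis in mg/L and label it "mixed core histones". Put the product and lot number in the legend. Avoid "H3-enriched" as well.
2. Send some of the remaining powder for tryptic LC-MS/MS. Ask for variants to be grouped by family and shared peptides to be counted once. Finding little H3 does not mean the digest failed.
3. Check the answer by 15% SDS-PAGE or quantitative immunoblotting against purified histones. Trypsin cuts H3 into short pieces, so mass spectrometry can undercount it.
4. Only then calculate molarity, as µM = measured mass fraction × total mg/L ÷ molecular mass in kDa. Use 15.3 for H3, 11.3 for H4 and about 14 for H2A or H2B. If H3 were a tenth of the mass, your top dose would contain 0.26 µM, whereas simple division gives 2.6 µM.
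5. To claim that H3 aggregates platelets, repeat the experiment with recombinant or individually purified H3. This matters more than the arithmetic, because a corrected axis cannot tell you which protein in a mixture acted.

The expected composition rests on evidence from one laboratory, and differences between lots and suppliers have not been established, so trust your own analysis if it disagrees. Your existing traces remain useful as a dose response to core histones collectively.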